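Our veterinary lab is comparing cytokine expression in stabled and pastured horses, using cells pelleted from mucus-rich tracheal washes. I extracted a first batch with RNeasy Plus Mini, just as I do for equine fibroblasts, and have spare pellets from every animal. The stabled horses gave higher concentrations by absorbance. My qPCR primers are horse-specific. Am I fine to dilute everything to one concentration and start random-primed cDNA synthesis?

Diluting now could put the least horse RNA into the very samples that look richest. Tracheal mucus carries bacteria, and their DNA absorbs just as RNA does. It may also compete for reagents in random-primed synthesis, however specific your later primers are. The kit can miss it, most likely because bacterial walls resist the buffer and keep the DNA away from the removal column.

Take spare aliquots of around one million cells and add 350–600 µL of RLT Plus, remembering that beads retain some. Vortex with ceramic beads, 0.5 and 1.0 mm mixed, for a full 5 minutes. Large glass beads do a poorer job. Spin for a minute at 12,000 × g, run the liquid through the gDNA eliminator, and recover RNA from what passes through. Don't try rescuing the old batch with round after round of DNase, as you will degrade it.

This practice comes from human sputum and needs validating in horse washes. Prepare matched halves with and without beads, then amplify the RNA directly with universal bacterial primers. Include a template-free reaction, because some polymerases carry bacterial DNA. You want no band from the bead-treated half.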